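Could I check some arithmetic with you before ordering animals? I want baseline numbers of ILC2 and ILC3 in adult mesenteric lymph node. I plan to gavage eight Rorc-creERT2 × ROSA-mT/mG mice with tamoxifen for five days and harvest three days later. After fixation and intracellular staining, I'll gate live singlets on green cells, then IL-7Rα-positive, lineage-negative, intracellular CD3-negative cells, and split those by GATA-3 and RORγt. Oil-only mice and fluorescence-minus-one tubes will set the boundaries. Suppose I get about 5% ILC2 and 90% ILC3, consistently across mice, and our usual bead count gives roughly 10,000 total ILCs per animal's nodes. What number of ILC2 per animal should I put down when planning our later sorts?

The tempting calculation is 5% of 10,000, or 500 ILC2 per animal. Suppose the later sorts were planned on that figure and the yield proved very different, although the oil-only mice, fluorescence-minus-one tubes and agreement between animals had all looked fine. Those checks establish that green cells are really labelled and that the gates are consistent. None shows whether green cells represent all ILCs.

Working backwards leads to the first gate. Rorc-creERT2 labels cells expressing Rorc while tamoxifen is present. ILC3 express it, whereas mature ILC2 generally do not, so nearly all ILC2 stay red and are discarded before GATA-3 is examined. The multiplication would require roughly equal labelling of the two subsets, and this driver makes it extremely unequal. A result of 90% ILC3 is therefore expected almost regardless of the node's composition. The 5% in the ILC2 gate could be ILC3 with weak RORγt staining and some GATA-3, cells that have lost RORγt, or a few unusually labelled ILC2.

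The two numbers also have different denominators, since 5% refers to green ILCs and 10,000 to all ILCs. If the bead count were restricted to green cells too, 500 would still describe only that small labelled group. ILC2 are normally a substantial population in mesenteric nodes, so the error could easily be severalfold.

No ILC2 number can be derived from this design, and 500 is probably a considerable underestimate. Before ordering the eight mice, stain nodes from a few untreated wild-type animals, gate live CD45-positive, IL-7Rα-positive, lineage-negative, intracellular CD3-negative cells without a reporter gate, and count GATA-3-high, RORγt-negative cells directly against beads. Plan from that count, allowing roughly half for sorting losses and checking it against the surface panel, such as KLRG1 and ST2, that a live sort will need.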